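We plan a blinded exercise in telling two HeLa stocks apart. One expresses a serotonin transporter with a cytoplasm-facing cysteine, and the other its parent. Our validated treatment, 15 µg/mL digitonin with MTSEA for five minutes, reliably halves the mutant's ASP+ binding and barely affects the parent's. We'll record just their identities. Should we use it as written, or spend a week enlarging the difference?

A partial response from an enclosed target can mean that the agent reaches only some of it. Overnight digestion of protein aggregated on beads misses some proteins, possibly for that reason. Your MTSEA may well be limited by permeabilization too, and measuring the size or rate of inhibition would require a detergent titration.

But that error matters only when the magnitude is the answer. You need identities, and your treatment already separates the lines, however many transporters it misses. Use it as written. Run treated and untreated dishes from each stock, and label the one that loses about half its binding as the mutant.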